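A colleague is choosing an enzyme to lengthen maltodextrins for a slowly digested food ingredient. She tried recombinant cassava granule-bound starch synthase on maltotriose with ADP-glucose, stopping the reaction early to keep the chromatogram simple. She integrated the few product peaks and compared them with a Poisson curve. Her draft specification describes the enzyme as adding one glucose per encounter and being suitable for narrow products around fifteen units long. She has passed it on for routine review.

Approving this would assign a mechanism to chain lengths that the reaction never tested. Granule-bound starch synthase can change behavior sharply as its acceptor grows. The barley enzyme looks distributive on short chains, builds up the seven-unit product, and appears modestly processive from about eight units, where activity is roughly threefold higher. A similar switch in cassava could turn the intended narrow product into a trailing mixture. That threshold is inferred from one enzyme's product profiles, so she must find out whether hers has one.

Simply substituting maltoheptaose would not settle it. Just below a rate jump, released products are extended faster than the starting material, which can look processive against a Poisson curve. The essential revision is to test a long and a short acceptor against a model that uses their real rates.

She should first assay every available length at 10 mM with 1 mM ADP-glucose, following initial ADP release. She should then select an acceptor at or above any jump, provisionally eight to ten units, and run it beside maltotriose. Each reaction needs 5 mM acceptor and 7.5 mM ADP-glucose, with samples from a few percent conversion until the donor runs out. Maltotriose may need several hours. Later samples should be dropped because accumulated ADP can drive the reaction backward.

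Next, she should solve dc(n)/dt = k(n−1)c(n−1) − k(n)c(n), where c(n) is the molar concentration of length n and k(n) is its measured relative rate below saturation. Unmeasured longer chains initially take the last measured rate, which she should then vary. Predictions and chromatograms must be compared at equal glucose incorporation.

The sign to seek is an extended tail while the acceptor still outnumbers its first product. Soluble starch synthase I supplies the contrasting distributive pattern. Finally, she should extrapolate the multiply extended fraction of the long acceptor's products to zero conversion, where a positive intercept supports processivity. The specification should state the mechanism length by length.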